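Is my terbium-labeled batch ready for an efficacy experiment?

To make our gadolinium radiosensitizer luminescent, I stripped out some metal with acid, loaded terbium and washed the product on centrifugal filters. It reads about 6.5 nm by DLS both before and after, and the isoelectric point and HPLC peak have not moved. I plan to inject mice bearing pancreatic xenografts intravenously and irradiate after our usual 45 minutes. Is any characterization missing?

You are missing a time course for the labeled batch. Around 6–8 nm, renal filtration drops steeply with size, so losing the smallest particles during washing could keep blood levels high for hours longer. DLS weights by diameter to the sixth power and can overlook a 1–2 nm change. Isoelectric point and HPLC retention cannot vouch for clearance either.

Run labeled and unlabeled material by Taylor dispersion with ICP-MS detection, fitting a sum of Gaussians to separate particles from fragments. Calculate D = r²t/(24σ²) from capillary radius r, mean elution time t and temporal variance σ². Diameter is kT/(3πηD), where kT is thermal energy and η is viscosity.

Even if the sizes agree, give each batch at the treatment dose and sample at least three mice each at 45 minutes, 1, 4 and 24 hours and 7 days. Assay both metals in blood, tumor, kidney, liver, spleen and tissue in the beam. Pick a time when the tumor is still loaded but blood and nearby tissue have largely emptied. The supporting evidence is narrow, so nobody else's interval can substitute for yours.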